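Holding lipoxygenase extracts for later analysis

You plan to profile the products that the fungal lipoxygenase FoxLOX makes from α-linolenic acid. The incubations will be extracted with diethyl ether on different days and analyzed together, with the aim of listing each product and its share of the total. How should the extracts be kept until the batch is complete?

Most people would evaporate the ether and freeze the residue in methanol, which suits ordinary hydroxy fatty acids. These particular extracts, however, contain two isomeric 9-methoxy-16-hydroxy trienes in a 1:1 ratio once they have been handled in methanol. Both are probably solvent artifacts, so your list could credit the enzyme with compounds it never made.

Choose the solvent before collecting the batch.

1. Divide one fresh extract into three.
2. Analyze the first part by LC/MS straight away, excluding methanol from both preparation and mobile phase.
3. Keep the second in methanol and the third in dry acetonitrile, at the same temperature.
4. Sample both within minutes and again after several days. Search for the free acids at their calculated m/z of 323 in negative mode.

Do not skip the early sample, because short exposure has not been shown to be safe. If the pair is confined to the methanol part, drop methanol for storage, and for workup too if minutes are enough. Then start with same-day analysis, or try dry acetonitrile at −80°C for extracts that must wait.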